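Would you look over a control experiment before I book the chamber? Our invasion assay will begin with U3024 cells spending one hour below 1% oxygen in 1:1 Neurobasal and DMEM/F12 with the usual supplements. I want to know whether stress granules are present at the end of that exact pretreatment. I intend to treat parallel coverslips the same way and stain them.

Your design fits your question. Medium becomes a concern when someone wants to know whether cells are capable of forming granules. U3024 cells form them within an hour below 1% oxygen in pyruvate-free DMEM, while Neurobasal may inhibit them, so a claim of inability would need a repeat in that DMEM. You are asking what happens during one particular pretreatment, and its medium is part of that treatment. Any suppression, whatever its cause, belongs in your answer.

Match the invasion assay's medium, liquid depth, cell density and gassing schedule, and keep a matching set in normal oxygen. Have fixative in hand when you open the chamber, because granules can be gone after 15–30 minutes in air. Stain for TIAR and G3BP2, then record the share of cells with cytoplasmic foci carrying both markers.

If that share is low, report that this pretreatment produces few granules in this medium. Book the chamber and run the experiment in your usual mixture.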